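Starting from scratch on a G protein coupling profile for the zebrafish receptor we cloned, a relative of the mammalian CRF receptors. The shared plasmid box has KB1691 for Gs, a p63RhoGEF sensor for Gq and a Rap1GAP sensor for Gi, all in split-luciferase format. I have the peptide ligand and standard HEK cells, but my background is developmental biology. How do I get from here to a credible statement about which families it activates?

Run a peptide concentration series with each sensor alongside a known positive receptor, then confirm every hit by an independent method. Gs is the likeliest result for a CRF receptor relative, so start there.

First, get the plasmid maps. Each sensor needs a partner carrying the complementary luciferase fragment, usually a membrane anchor or tagged Gα, and the Gq and Gi sensors often need extra Gα. Then work through these steps.

- Transfect each sensor separately. Per six-well dish well, try 500 ng receptor and 100 ng of each sensor component, adjusting to the donor lab's ratios. Replate into white 96-well plates at about 40,000 cells per well and read 24 to 48 hours after transfection.
- Add substrate in HBSS with HEPES and 0.1% BSA, record a stable baseline, then add peptide from 1 pM to 1 µM and read for 20 to 30 minutes. Use low-binding tubes, because these peptides stick.
- Include vehicle and cells without your receptor. Good positives are β2 adrenergic with isoproterenol for Gs, M3 with carbachol for Gq, and D2 with quinpirole for Gi.
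- KB1691 can also respond to Gq/11, which your receptor may activate. Run it with the Gq/11 inhibitor YM-254890 at 1 µM, added 30 minutes ahead and left in, alongside matched DMSO. If the traces differ, use the response with inhibitor for your Gs curve.
- Normalize to baseline, subtract vehicle, and fit the area under the curve against concentration. Run triplicate wells on three separate days.
- Confirm Gs by cAMP accumulation, ideally with loss of response in Gαs knockout cells. Confirm Gq by calcium or IP1, blocked by 1 µM YM-254890. Gi responses should disappear after overnight pertussis toxin at 100 ng/mL, although Gz is resistant.

If only the positive controls respond, check surface expression using a tag placed after the signal peptide. Fish receptors may fold better at 28 to 30°C, or with a mammalian signal peptide. Human CRF1 makes a useful benchmark.

Report potency and maximum for each family, without ranking families by raw signal, since sensor gains differ. A defensible statement would be "activates Gs in HEK293 cells, with no detectable Gq or Gi activation up to 1 µM," noting any added Gα and that G12/13 was untested.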